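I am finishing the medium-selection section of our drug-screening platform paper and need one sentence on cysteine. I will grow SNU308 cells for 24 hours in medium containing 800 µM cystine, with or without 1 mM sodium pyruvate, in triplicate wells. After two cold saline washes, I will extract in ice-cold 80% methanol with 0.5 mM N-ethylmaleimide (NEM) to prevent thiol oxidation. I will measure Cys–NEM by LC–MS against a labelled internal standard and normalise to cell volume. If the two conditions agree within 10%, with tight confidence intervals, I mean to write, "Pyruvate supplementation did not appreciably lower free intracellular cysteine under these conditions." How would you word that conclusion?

The word that needs defending is "free". NEM trapping is designed to preserve a thiol that would otherwise oxidise, and it reports the original free pool provided that bound forms stay bound during extraction. Disulfides such as cystine largely satisfy that requirement. The question is whether your treatment creates a bound form that does not.

Pyruvate can do so. Its carbonyl condenses with cysteine's thiol and amine, passing through a hemithioketal to a thiazolidine, and these reactions are reversible. With 800 µM cystine feeding the cells and 1 mM pyruvate supplied, appreciable adduct formation is plausible. Extraction then dilutes the pyruvate, while NEM irreversibly removes free cysteine, both of which favour dissociation. Cysteine that was sequestered in the cell could therefore be counted as Cys–NEM. Cold methanol may slow ring opening considerably, but nothing described establishes that the adduct survives until injection.

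This matters particularly for a null result. Pyruvate could lower free cysteine, the workup could release it again, and the two conditions would agree. Tight confidence intervals would not reveal that bias. Nor would the labelled standard, which corrects for recovery and ionisation but cannot tell you where the unlabelled cysteine came from.

The other objections are weaker. Two cold washes should remove most medium, and residual cystine does not react with NEM. The reagent should be in excess at ordinary extraction volumes, and normalising to cell volume deals with differences in growth. Triplicate wells support a narrow statement about these conditions, provided the interval for the difference is itself within your margin.

Write: "NEM-recoverable intracellular cysteine differed by less than 10% with and without 1 mM pyruvate; this measurement may include cysteine released from reversible pyruvate adducts during extraction, so a decrease in free cysteine is not excluded." I am confident the adduct chemistry is possible, but unsure how much it contributes here. That risk is enough to withhold the claim about free cysteine.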